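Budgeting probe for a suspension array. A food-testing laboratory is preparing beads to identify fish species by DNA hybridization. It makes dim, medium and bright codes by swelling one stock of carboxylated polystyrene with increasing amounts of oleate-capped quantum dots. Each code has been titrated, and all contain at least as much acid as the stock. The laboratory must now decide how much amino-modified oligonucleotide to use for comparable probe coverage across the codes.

The probe budget depends on how many sites remain usable on each code. Dots accumulate on the bead exterior, where they appear to mask carboxyls while contributing titratable oleate. Acid content can therefore climb even as roughly two-thirds of coupling capacity disappears. That estimate rests on limited evidence and may vary with dot dose, so every code needs its own measurement, with the stock run for comparison.

Treat replicate 5 mg samples with excess EDC/sulfo-NHS (MES, pH 5, one hour), followed by a saturating dose of the disulfide reporter N-APPA (phosphate, pH 8, overnight). Remove unbound reporter and reduce with 4 mM TCEP for 45 minutes. Spin out the beads, combine the supernatant with two washes, and measure its blank-corrected absorbance A at 343 nm. Sites in nmol/mg are 10⁶AV/(8,000lm), where V is volume in mL, l is path length in cm and m is bead mass in mg.

Each result is a ceiling, since DNA is much bulkier than the reporter. Choose a common coverage target below the lowest ceiling, then optimize oligonucleotide input separately for each code.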